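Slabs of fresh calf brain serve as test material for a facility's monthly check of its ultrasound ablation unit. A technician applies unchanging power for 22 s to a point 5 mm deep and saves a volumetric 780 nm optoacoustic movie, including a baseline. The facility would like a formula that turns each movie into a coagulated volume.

Each voxel's signal arises when absorbed light becomes pressure, so it scales with fluence, absorption and the temperature-dependent Grüneisen parameter. Under steady power, conduction increasingly offsets heating. Intact tissue's fractional gain over baseline therefore approximates A(1 − exp(−t/τ)).

Coagulated brain scatters more and probably admits less light. Its signal reverses mid-exposure, and an amplitude threshold may select the surviving rim instead. It follows that departure from the heating curve is the better marker.

Because heating roughly follows the focal shape, points with equal r = √(x² + y² + (z/h)²) behave alike, where z is the beam direction and h is axial over lateral focal width. Pool fractional gains in 0.3 mm shells, omitting voxels that decline immediately. Fit only the powered 22 s. Find the outermost shell with an above-noise rise, an interruption and R² < 0.95. Evaluating (4/3)πhr³ at both its edges yields an approximate volume range.

This reversal has not appeared consistently across labs. Establish it, and tune the cutoff, using histology from your own slabs.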